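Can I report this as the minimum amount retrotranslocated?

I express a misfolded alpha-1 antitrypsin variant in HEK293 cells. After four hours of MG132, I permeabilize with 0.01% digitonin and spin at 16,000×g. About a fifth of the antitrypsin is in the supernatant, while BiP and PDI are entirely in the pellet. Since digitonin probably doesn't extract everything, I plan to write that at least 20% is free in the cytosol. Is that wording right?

Best answer: No, 20% is an upper bound on the free protein you extracted. That spin leaves transport vesicles suspended, and their cargo has never crossed a membrane. BiP and PDI miss them because both largely stay in the ER.

Spin the supernatant at 100,000×g for 30 minutes at 4°C and confirm that the vesicle marker ERGIC-53 is gone. Treat aliquots of both supernatants with trypsin, with and without Triton X-100. Free antitrypsin should disappear without detergent. Using equal cell equivalents, report final supernatant / (final supernatant + both pellets).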